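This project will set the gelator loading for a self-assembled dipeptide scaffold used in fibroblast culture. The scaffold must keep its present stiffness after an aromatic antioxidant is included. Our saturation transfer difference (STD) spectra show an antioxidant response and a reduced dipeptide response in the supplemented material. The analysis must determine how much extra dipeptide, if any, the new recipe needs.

The standard calculation would treat lost STD as displaced dipeptide and replace it, but fibres lack a fixed site count. The antioxidant may already be joining and stiffening them.

We will instead quantify dissolved dipeptide by fully relaxed proton NMR at equal loadings, and seek rigid antioxidant in wet scaffolds by carbon-13 cross-polarisation magic angle spinning. Broad antioxidant peaks with less dissolved dipeptide will argue against topping up. More dissolved dipeptide will prompt testing higher loadings. Because this reasoning is little tested across gelators, rheology will decide the final recipe.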